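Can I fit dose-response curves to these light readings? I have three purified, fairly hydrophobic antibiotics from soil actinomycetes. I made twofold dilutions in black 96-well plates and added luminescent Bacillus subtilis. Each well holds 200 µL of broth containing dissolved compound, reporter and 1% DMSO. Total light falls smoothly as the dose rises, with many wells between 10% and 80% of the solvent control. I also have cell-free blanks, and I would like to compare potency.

Yes, fit the curves as usual.

Intermediate readings become untrustworthy when live candidate producers grow on agar in the wells. If the reporter is added in more agar, a poorly diffusing antibiotic can leave survivors glowing around the edge, and their light masks the inhibition. The colony can also dim the reporter through competition. Such screens call for adding the reporter in broth and accepting only signals at background after 24 to 48 hours.

Your wells contain purified compound already dissolved in liquid. There is no gel to shelter reporter cells and no second organism to compete with them. Partial inhibition is therefore useful information, and demanding complete darkness would throw it away.

For each well, calculate percent inhibition = 100 × [1 − (sample − blank mean)/(solvent control mean − blank mean)]. Use the same reading time throughout, fit a four-parameter logistic curve against log concentration, and report each IC50 with a confidence interval from independent repeats. Describe the values as inhibition of luminescence, since light alone does not establish killing.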